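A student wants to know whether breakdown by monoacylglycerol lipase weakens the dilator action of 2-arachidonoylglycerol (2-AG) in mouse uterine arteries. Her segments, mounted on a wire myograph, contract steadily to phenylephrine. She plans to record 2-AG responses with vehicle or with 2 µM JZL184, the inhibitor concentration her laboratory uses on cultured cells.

**Why might greater relaxation mislead her?**

Micromolar JZL184 may relax arteries by itself, imitating a stronger 2-AG response.

**What should she use instead?**

She should start with 300 nM for 40 minutes before adding 2-AG. Binding is covalent, so inhibition accumulates, and this exposure enhances 2-AG relaxation in rat mesenteric arteries.

**How can she tell whether it suits mouse vessels?**

The rat ceiling is thinly documented and may not transfer. She should first follow contracted segments with inhibitor alone or vehicle for a whole curve's duration, lowering the concentration if JZL184 reduces tone.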